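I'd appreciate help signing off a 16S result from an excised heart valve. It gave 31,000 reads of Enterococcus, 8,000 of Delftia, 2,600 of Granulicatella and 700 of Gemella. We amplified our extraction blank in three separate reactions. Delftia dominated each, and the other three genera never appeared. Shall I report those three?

Use the valve's 8,000 Delftia reads as your reference, since that contaminant arrives consistently. Rarer contaminants average a copy or less per PCR and can hit the specimen while missing every blank.

Accept Enterococcus, which exceeds the reference. Omit Gemella, which falls below the working cutoff of 20%, or 1,600 reads. Granulicatella lies between those limits and is absent from your blanks, so report it only as likely.

Should a future low-load valve lack a consistent dominant contaminant, run replicate PCRs and believe only repeated detections that your controls cannot explain.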